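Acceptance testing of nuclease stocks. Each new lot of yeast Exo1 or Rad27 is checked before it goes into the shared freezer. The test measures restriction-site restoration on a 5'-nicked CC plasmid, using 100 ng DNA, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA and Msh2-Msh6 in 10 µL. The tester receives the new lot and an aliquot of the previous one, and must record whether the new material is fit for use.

A quick comparison with the polymerase-only lane can fail a good lot, because that lane's strand displacement signal is largely absent once Msh2-Msh6 is present.

1. Use 380 fmol Msh2-Msh6, about 1.3 times the PCNA trimer. This slight excess nearly abolishes displacement through PCNA interaction, without requiring mispair binding. Titrate when stocks change, since the ratio depends on conditions.

2. Run the polymerase mix alone, with Msh2-Msh6, with nuclease, and with both, using about 1 fmol Exo1 or 5 pmol Rad27. Yield should drop almost to zero with Msh2-Msh6 and recover with both additions.

3. Repeat the near-blank reaction with PCNA exceeding Msh2-Msh6. Returning product distinguishes suppression from a dead mix.

4. Record total cut DNA and mature product separately. Displacement gives one slow, flap-bearing fragment, whereas mature product has two normal fragments.

5. Subtract the yield with Msh2-Msh6 but no nuclease from each complete reaction, since that is the background the nuclease actually works against. Accept the lot if its gain in mature product matches the previous lot's within normal replicate variation.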